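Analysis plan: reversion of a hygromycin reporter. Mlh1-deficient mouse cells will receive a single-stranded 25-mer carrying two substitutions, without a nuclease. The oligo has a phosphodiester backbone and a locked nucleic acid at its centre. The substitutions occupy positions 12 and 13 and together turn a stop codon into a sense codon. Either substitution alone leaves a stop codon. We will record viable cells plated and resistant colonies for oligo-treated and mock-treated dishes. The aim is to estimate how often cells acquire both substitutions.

Resistant colonies will be counted as double edits. We will divide colonies by viable cells plated, subtract the corresponding mock frequency, and report the mean and spread across independent transfections. A few colonies will be sequenced as routine confirmation of the codon.

We considered whether this count could overstate double editing. It does so when an unselected change lies far out in the 5′ arm, which is apparently removed by an endonuclease after annealing. Cells then survive with the central edit alone. Such designs call for three phosphorothioate linkages just 3′ of the outer change, and for sequencing to measure the fraction retaining it.

Our substitutions are neighbours at the centre of the oligo, well inside the six to eight nucleotides usually lost from that end. Moreover, a cell that gained only one would still have a stop codon and would die under selection. There is no unselected change to go missing among the survivors. The backbone will stay as designed, and no retention factor will be applied to the counts.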